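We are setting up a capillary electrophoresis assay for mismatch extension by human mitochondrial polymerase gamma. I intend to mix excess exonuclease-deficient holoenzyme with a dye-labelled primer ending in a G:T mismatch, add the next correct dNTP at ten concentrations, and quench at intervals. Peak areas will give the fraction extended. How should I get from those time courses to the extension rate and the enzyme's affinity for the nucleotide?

The usual first move is to fit each time course to an exponential, fit the rates to a hyperbola and call its midpoint Kd. With fast nucleotide release, that is normally justified. It fails, however, as a general rule. For labelled, exonuclease-deficient T7 polymerase adding dTTP beyond a T:T mismatch, the hyperbola is clean and release is fast, yet the midpoint is over ten times the net Kd on a dideoxy primer. The primer change likely explains just a portion of this. Gamma may or may not do the same, and product peaks cannot tell you.

First, fit rate = kmax[dNTP]/(Km + [dNTP]), keeping the name Km.

Second, find a fluorescence signal that responds to nucleotide binding. Your electrophoresis dye may not. If you need another label, repeat the rates with it in place.

Third, and most important, run an equilibrium titration on the same mismatched duplex with a dideoxy primer end. Keep the label, buffer, temperature and free Mg2+ identical, remembering that added nucleotide binds magnesium. Make the lowest concentration no more than 2% of Km. Correct for inner filtering and keep adding nucleotide until the corrected signal stops changing. Fit this for the net Kd, which includes any conformational changes.

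Fourth, compare the two constants. Within about a factor of two, Km serves as an approximate net Kd. Beyond that, neither can be taken for the affinity on your extendable primer, so report each under its own name with its primer.

Fifth, if you want to settle a difference, take the normal primer to a stopped-flow fluorometer. Establish whether nucleotide leaves faster than it is incorporated, as slow release would be enough to separate the constants. Then fit fluorescence and electrophoresis data together using the simplest adequate mechanism, and quote the Kd as conditional on that mechanism.

Go ahead with the electrophoresis series for kmax and Km, and add an affinity only once binding and product data have been reconciled.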